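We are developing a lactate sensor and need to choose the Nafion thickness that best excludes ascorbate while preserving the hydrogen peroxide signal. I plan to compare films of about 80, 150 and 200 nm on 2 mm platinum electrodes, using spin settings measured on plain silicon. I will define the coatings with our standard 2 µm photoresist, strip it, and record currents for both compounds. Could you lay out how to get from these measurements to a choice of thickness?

A quick ranking could mistake torn coatings for permeable ones. Even a little exposed platinum passes ascorbate current, so the apparent winner might just be the film that best survived stripping.

Your resist is at least ten times each dry film, but the coating goes on wet. Its depth is about the dry thickness divided by the solids volume fraction, so 150 nm at 0.003 implies 50 µm. A shallow pattern stays covered late into drying, which favours one continuous layer. Deep wells help each electrode's coating dry separately.

1. Replace the standard resist with 15–20 µm of AZ 4620 for all three groups. This is the most important change.
2. Add five parts isopropanol to one part 5% Nafion, giving about 0.83%.
3. Coat test pieces that include your smallest openings, using 750–1000 rpm and 3–10 seconds.
4. Hold them at 120 °C in a convection oven for 20 minutes to help the film bond.
5. Confirm that the baked resist dissolves, and fix the solvent, soaking time and agitation.
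6. Count lost and bridged coatings, and trace their edges for rims. If polymer spans the walls, put down less before considering lower walls. Support for the recipe is practical experience from one group, so this inspection is your evidence that it works for you.
7. Measure thickness on the electrodes, since the plain silicon values may underestimate it. Tune dilution or speed to reach your three targets, then make the real chips.
8. Test several intact electrodes per thickness, plus bare controls, in the same buffer at the same potential. Obtain the slope of current against concentration for each compound.
9. Plot peroxide sensitivity and the ascorbate-to-peroxide slope ratio against measured thickness. Choose the thinnest film that reliably meets your interference limit, provided its signal and response time are acceptable, and confirm the choice with the enzyme layer in place.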